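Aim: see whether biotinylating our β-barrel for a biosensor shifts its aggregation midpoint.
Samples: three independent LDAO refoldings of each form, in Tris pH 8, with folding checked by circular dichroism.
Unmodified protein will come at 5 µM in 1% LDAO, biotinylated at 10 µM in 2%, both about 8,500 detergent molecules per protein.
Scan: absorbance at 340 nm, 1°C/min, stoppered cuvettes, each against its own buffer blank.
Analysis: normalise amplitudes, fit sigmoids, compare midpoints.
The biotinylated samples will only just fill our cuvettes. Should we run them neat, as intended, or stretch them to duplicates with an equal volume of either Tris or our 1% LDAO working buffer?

A 1% LDAO solution is about 44 mM, far above the critical micelle concentration of roughly 1 to 2 mM. Nearly all the detergent is therefore micellar in both preparations, and the matched ratio gives each barrel a similar share of micelles. That makes the neat samples look equivalent.

Absorbance at 340 nm, however, reports scattering by aggregates, whose formation depends on encounters between molecules. During a steady temperature ramp, 10 µM protein may become turbid earlier than 5 µM protein of identical stability. Doubling the absolute detergent concentration may also alter unfolding or aggregation, with no guarantee that the effects cancel. Circular dichroism could confirm folding, the blanks could be flat and the three refoldings could agree, yet a midpoint shift caused by concentration would be credited to biotin. Normalising amplitudes would not help, because it rescales a curve's height without correcting its position on the temperature axis.

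Adding an equal volume of 1% working buffer gives 5 µM protein in 1.5% LDAO. The protein concentration then matches, but there are about 13,000 detergent molecules per barrel, and the excess could delay aggregation. Adding an equal volume of Tris gives 5 µM protein in 1% LDAO, matching the unmodified sample in protein, detergent and their ratio together.

Detergent-free diluent can precipitate a membrane protein when it brings the detergent near its critical micelle concentration. Here the final level remains more than twenty times higher, and the unmodified barrel is already held under those conditions. The turbidity signal will be smaller, but it comes from the same amount of protein as in the comparison sample. LDAO micelles also exchange material rapidly, so the earlier time at 2% is unlikely to leave a lasting difference in a properly folded barrel.

Dilute each biotinylated sample with an equal volume of the same Tris buffer at pH 8, and scan against a 1% LDAO blank. Average each pair of duplicates, so that the comparison remains three independent refoldings per form.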